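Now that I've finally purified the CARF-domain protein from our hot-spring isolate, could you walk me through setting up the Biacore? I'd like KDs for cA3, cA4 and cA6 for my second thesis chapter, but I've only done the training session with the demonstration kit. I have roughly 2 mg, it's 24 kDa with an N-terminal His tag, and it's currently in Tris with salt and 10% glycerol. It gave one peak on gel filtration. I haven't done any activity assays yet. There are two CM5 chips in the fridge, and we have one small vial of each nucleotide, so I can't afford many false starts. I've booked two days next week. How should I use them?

I'd amine-couple the protein and use single-cycle kinetics, since CARF domains can bind tightly and regenerate poorly. Beforehand, exchange about 200 µg into HEPES and salt, because Tris competes with coupling. Check nucleotide concentrations by A260 and freeze aliquots.

On day one, run at 25 °C in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.05% Tween 20. Scout 20 µg/mL protein in 10 mM acetate at pH 4.0 to 5.5, choosing the highest pH that preconcentrates well. Activate with EDC/NHS for seven minutes, couple about 2,000 RU and block with ethanolamine. Activate and block the reference too. One cA4 per dimer should give at most 55 RU. Test each nucleotide at 10 nM, 100 nM and 1 µM, leaving cA4, the likeliest binder, until last.

On day two, run five threefold dilutions around each estimated KD at 50 µL/min, with two-minute injections, a 15-minute final dissociation and matching buffer blanks. Repeat each series, using a fresh flow cell if nucleotide stays bound. Budget about 2 nmol of each for submicromolar binding.

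If nothing binds even at 10 µM, use the second chip for anti-His capture, so borrow the antibody now.

Some CARF proteins cleave their ligand, which can make binding look weaker, so check a protein and nucleotide incubation by LC-MS before reporting KDs. If a nucleotide is cut, call its KD apparent and compare a non-cleavable, fully 2′-fluoro analogue. Coupling less protein would only help if cleavage needs dimers to assemble further, and CARF dimers often cleave on their own.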